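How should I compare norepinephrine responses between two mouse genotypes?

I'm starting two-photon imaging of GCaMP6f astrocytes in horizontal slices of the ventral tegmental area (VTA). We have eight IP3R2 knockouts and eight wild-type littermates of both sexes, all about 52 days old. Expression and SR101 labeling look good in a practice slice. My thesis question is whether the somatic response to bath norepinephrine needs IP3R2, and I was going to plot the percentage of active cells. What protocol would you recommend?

Spend your first sessions on wild types. Although 10 μM norepinephrine can drive almost every VTA soma, labs disagree, and even several times that dose may produce nothing obvious. The reason is unknown. If you get no response, run hippocampal astrocytes as a positive control, and leave the knockouts uninterpreted. Don't discard slices over a poor ATP response, as ATP can be a much weaker stimulus here.

Then change your main readout to size and shape. The large majority of knockout somata may still respond, giving a steady elevation about a third as high as the big wild-type oscillations. Your percentage plot could make IP3R2 look almost irrelevant.

1. Find expressing, SR101-positive somata at 820 nm, where GCaMP6f fluorescence does not depend on calcium.
2. Switch to 920 nm, take three baselines, and apply 10 μM norepinephrine for three minutes in TTX.
3. Use ΔF/F0 = (F − F0)/F0 with a pre-drug F0. Sliding baselines can flatten knockout responses.
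4. Set onset when the whole field climbs two standard deviations above its baseline mean. Expect processes to lead somata.
5. Over the next minute, before activity falls off, count somata exceeding their baseline mean by four standard deviations.
6. Compare maximum amplitude, area under the curve and trace shape. Knockout peaks blur together, so omit frequency.

For mechanism, wash out and repeat the application with an inhibitor. Judge the second-to-first ratio against inhibitor-free repeats. Prazosin (10 μM) tests α1 involvement in wild types. In knockouts, cyclopiazonic acid (50 μM, begun immediately after the first application) or 2-APB (100 μM) should remove the response. BTP-2 (25 μM) should spare it, which controls for 2-APB's effect on store-operated entry.

The knockout picture rests on little evidence, so verify it in your slices, and don't assume it extends to other ages or naturally released norepinephrine.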